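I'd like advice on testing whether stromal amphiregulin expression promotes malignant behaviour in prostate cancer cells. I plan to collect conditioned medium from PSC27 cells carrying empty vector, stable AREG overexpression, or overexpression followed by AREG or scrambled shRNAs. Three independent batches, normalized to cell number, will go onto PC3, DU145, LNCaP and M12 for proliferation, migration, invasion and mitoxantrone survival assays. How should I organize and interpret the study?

AREG can activate EGFR on PSC27 cells themselves and change what else they secrete, and knockdown would reverse those changes too. That would matter for a claim that AREG protein acts directly on the cancer cells. Your question is whether stromal AREG expression promotes malignant behaviour, and any factors it induces are part of that effect, so your design answers it.

Confirm overexpression and knockdown by AREG ELISA in each batch, and keep base medium and collection time constant. For each cancer line, compare overexpression with empty vector, then each AREG shRNA with scrambled, treating the three batches as your replicates. Read migration and invasion early, before cell numbers diverge much, and express mitoxantrone survival relative to vehicle-treated cells in the same conditioned medium.

If overexpression increases a behaviour, scrambled shRNA preserves the increase and the AREG shRNAs return it towards baseline, conclude that stromal AREG expression promotes that behaviour in culture. Agreement across all four lines would show that the effect extends across different prostate cancer backgrounds.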